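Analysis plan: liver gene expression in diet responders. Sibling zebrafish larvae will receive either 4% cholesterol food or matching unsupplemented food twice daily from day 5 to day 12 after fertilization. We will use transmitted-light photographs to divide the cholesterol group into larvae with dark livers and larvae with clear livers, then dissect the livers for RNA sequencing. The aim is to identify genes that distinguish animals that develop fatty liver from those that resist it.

Classification will follow a 48-hour fast. Opacity strengthens over two days without food, so sorting at the end of feeding, or one day later, could put a quarter to a third of responders in the "resistant" pool and undermine the expression comparison.

1. Give the last meal at 09:00 on day 12, and transfer both diet groups to clean, food-free water at 11:00.
2. Withhold food until anesthesia and imaging at 11:00 on day 14.
3. With illumination, exposure and white balance fixed, record a visual score and mean liver gray value divided by that of adjacent muscle. Lower ratios indicate darker livers.
4. Require clear livers in fasted controls, since starvation can itself cause steatosis, and confirm lipid with Oil Red O in a separate subset.

Because the timing rests on limited evidence, we will first image individually housed larvae at 0, 24 and 48 hours. If almost no cholesterol-fed livers stay clear, we will reconsider whether a resistant class exists. Expression results will be described as applying to fasting-associated steatosis, with the fast's length stated.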